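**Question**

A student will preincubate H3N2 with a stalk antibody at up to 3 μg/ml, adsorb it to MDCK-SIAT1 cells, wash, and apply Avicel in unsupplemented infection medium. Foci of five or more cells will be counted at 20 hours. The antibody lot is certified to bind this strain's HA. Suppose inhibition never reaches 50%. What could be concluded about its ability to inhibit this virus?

**Model answer**

Failure to recognise the strain is excluded by the binding certificate.

However, exposure ends long before the measured outcome develops. A negative result speaks only for the stages at which an inhibitor was available to act.

Here entry was challenged, but the spread needed to build a focus was not. Stalk antibodies probably also act on HA produced by infected cells, so calling this one inactive could discard a potent inhibitor. The result would show only weak activity under washout conditions.

Potency against multicellular foci can depend chiefly on antibody in the overlay. For the one antibody documented, preincubation is dispensable, whereas washout raises the EC50 about tenfold, enough to push 0.6 μg/ml beyond this series. The student should compare continuous, overlay-only and washout exposure in triplicate, using full final concentrations in the overlay and extending washout to about 60 μg/ml. Potency should be judged from the continuous arm and reported with its timing and focus threshold.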